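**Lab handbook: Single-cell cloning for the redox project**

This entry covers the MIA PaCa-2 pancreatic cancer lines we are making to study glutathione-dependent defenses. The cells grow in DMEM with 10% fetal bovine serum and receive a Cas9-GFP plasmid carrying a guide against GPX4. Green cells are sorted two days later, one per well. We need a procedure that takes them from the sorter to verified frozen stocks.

Ferroptosis protection falls short when the deleted gene is GCLC. Pancreatic cancer cells that cannot synthesize glutathione die largely by apoptosis, are not reliably replenished by its ethyl ester, and are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Our guide targets GPX4, however. Losing this enzyme does cause ferroptosis, so the usual vitamin E medium is the right choice.

1. Add 10 µM vitamin E to complete DMEM. It interrupts lipid peroxidation, which the cells can no longer control through GPX4. Extra glutathione cannot stand in for the missing enzyme.
2. Move the cells into this medium at transfection, so that protection is already present as the existing GPX4 protein disappears.
3. Sort into wells filled with the same medium, and refresh it every two to three days as a precaution against the antioxidant running down.
4. Inspect the plates over two to three weeks and expand wells containing a single colony. Keep vitamin E present at every passage, because the dependence persists after cloning.
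5. Sequence the target site and immunoblot for GPX4 beside parental cells. Survival in protective medium does not tell you which clones are edited.
6. Split each confirmed clone into wells with and without vitamin E, and follow viability and BODIPY C11 oxidation. Take early readings, before the unprotected cells detach. Expect lipid peroxides to rise and cells to die on withdrawal, with vitamin E preventing both. Results with redox knockouts are mixed across laboratories, so run this check on every new line.
7. Freeze early passages and write the supplement on the stock record, so that whoever thaws a vial has protective medium ready.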